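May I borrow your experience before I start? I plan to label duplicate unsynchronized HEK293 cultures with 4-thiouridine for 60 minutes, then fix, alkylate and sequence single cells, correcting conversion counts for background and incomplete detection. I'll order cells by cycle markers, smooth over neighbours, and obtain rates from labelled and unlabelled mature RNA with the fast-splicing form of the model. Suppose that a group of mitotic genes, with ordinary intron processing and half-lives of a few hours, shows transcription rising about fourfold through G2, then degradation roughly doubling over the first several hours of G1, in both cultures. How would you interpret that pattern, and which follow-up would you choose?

Picture one of your cells in G2. It takes up 4-thiouridine within minutes and carries on cycling, with no synchronization block to recover from. An hour at a usual dose should disturb it little, and prompt fixation stops its RNA metabolism, so the later alkylation and handling add no biological time.

A new mitotic transcript in that cell loses its introns within roughly five to ten minutes, then lives for hours. The fast-splicing approximation ignores that short wait. This could shift the timing slightly and bias absolute rates by perhaps 10 to 20%, but much of that bias would be shared across phases. To manufacture a fourfold rise in synthesis or a doubling of decay, the wait would have to occupy much of the pulse and change with phase. Ordinary intron processing gives you no reason to expect that.

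Now picture a cell that divides during the pulse. It labels RNA in late G2, largely stops transcribing in mitosis, and shares its transcripts between daughters. Division halves labelled and unlabelled molecules alike, but this mixed history, together with smoothing, blurs rates for an hour or so around the boundary. Your degradation change extends over several hours, into cells that spent the entire pulse in G1, so that blur is unlikely to explain it.

I would read the pattern as real, sequential regulation: increased transcription builds the mitotic messages through G2, and faster decay helps clear them in G1. Trust the order and approximate sizes more than the exact onset. My follow-up would be a 4-thiouridine pulse and uridine chase in cells carrying a cycle reporter, comparing decay of a few of these transcripts within G2 and within early G1, with spike-ins and allowance for division. I would expect the G1 half-lives to be about half as long, after which 3′ UTR reporters could locate the responsible sequences.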